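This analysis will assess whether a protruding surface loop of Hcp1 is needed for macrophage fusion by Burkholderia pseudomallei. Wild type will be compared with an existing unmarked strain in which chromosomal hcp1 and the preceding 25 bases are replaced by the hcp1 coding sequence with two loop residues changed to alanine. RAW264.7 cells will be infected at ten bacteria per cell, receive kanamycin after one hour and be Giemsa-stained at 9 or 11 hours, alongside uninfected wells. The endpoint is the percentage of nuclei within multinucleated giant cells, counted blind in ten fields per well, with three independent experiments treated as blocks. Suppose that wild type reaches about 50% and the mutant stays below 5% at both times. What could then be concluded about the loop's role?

The replacement removes the 25 bases before hcp1 and restores only the coding sequence. A bacterial ribosome-binding site normally lies about 5–10 bases upstream of the start codon, so the mutant, as described, has probably lost its translation signal as well as two loop side chains. Two alanines on an exposed loop would usually be tolerated without much change in protein level. Losing the ribosome-binding site, however, could cut production severely, even with transcription intact.

This matters because Hcp1 forms the tube of the type VI secretion system required for fusion, and each tube needs many copies. A strain making very little would behave like a deletion mutant whatever its loop looked like. The shortage affects only the mutant, pushes in the observed direction and could account for the entire fall from 50% to below 5%. Blind counting, blocking and agreement between time points would make the defect convincing, but cannot separate its two possible causes.

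The result will therefore be read as showing that this strain is defective in fusion, with no conclusion yet about the loop. The upstream junction will first be sequenced to confirm what is missing. Hcp1 will then be compared by immunoblot under conditions in which the system is expressed, normalised to bacterial numbers and using an antibody that recognises both forms equally. Transcript measurements alone would miss a translation defect.

The informative comparison is between strains with identical upstream sequences that differ only at the two residues. If wild-type Hcp1 also fails to support fusion when the 25 bases are missing, the deletion is sufficient to explain the result. A role for the loop would be supported only if the alanine mutant still fails with its upstream sequence intact, normal Hcp1 levels and comparable intracellular bacterial numbers.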